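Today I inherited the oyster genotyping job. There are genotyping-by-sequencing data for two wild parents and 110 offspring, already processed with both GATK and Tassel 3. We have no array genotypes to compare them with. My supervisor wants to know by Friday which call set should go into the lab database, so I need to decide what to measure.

I could compare shared, segregating SNPs, but that would miss false heterozygotes at monomorphic sites, which can survive even GQ ≥99. I need every site from each caller.

I'll calculate heterozygosity (Ho, heterozygotes/called oysters) and minor allele frequency (MAF). Ho below 0.2 implies AA×AA, so every minor-allele call there is an error. Above 0.8 implies AA×aa. Anything between is AA×Aa, or Aa×Aa if MAF exceeds 0.37. I'll count incompatible genotypes separately per class, comparing callers at cutoffs that give equal numbers of calls in the two intermediate classes.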